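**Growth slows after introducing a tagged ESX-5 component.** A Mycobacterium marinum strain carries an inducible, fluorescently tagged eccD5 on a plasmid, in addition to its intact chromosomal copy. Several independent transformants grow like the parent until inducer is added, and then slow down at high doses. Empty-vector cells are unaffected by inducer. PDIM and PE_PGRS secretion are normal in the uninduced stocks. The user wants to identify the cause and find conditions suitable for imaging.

**Likely cause.** The cells are making too much of the tagged membrane protein.

**Is the stock suspect?** Background permeability defects are a particular risk in strains isolated with an ESX-5 core gene inactivated. Survival then favors a leaky outer membrane, which normal PDIM cannot exclude, and the parent, mutant and complement should be compared for ampicillin sensitivity. This strain has always had a working chromosomal eccD5. Its construction created no need for leakiness, and the slowdown follows induction in independent clones. Treat it as a routine expression problem.

**Remedy.**

1. Start a fresh culture from an uninduced stock and divide it across a dilution series of inducer, including none.
2. Treat the empty-vector strain identically, and follow OD600 in replicate cultures.
3. Check fluorescence at each dose, and confirm by immunoblot that the fusion is full length.
4. Image at the lowest dose and shortest induction that give a usable signal with normal growth.

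If no dose works, try a weaker promoter, a single-copy integrating vector or a tag at the other end of the protein.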